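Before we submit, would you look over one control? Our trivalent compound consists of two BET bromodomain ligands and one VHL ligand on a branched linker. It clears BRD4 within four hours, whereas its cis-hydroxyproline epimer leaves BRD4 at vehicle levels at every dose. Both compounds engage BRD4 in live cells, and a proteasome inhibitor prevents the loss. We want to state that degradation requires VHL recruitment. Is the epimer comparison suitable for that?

Yes, it is suitable. Epimer comparisons become misleading when a molecule recruits a second ligase, such as CRBN. In that setting, an epimer that reaches higher intracellular levels can degrade more through the surviving arm and disguise what was lost with VHL.

Although your compound has three arms, two bind the target and only one recruits a ligase. Disabling that arm leaves no second route for extra exposure to amplify. You are also asking a yes-or-no question, and live-cell BRD4 engagement shows that the inactive epimer gets into cells.

Present the control in the usual way. Plot BRD4 levels for parent and epimer at matching concentrations and the same four-hour time point, normalized to a loading control and to vehicle, with independent replicates shown. Place the engagement data and proteasome rescue beside those curves. You can then state that degradation depends on VHL recruitment and proteasome activity. This claim does not call for a knockout panel or a comparison of exposure in live and lysed cells.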